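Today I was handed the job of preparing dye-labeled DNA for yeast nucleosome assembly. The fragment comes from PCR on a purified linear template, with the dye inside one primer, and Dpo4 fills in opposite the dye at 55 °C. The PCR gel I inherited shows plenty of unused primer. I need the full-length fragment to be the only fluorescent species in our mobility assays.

The obvious move is to add Exonuclease I to the finished fill-in. But I would be holding primers, dNTPs and active Dpo4 together at 37 °C, where weakly paired primers can be extended. That could give me fluorescent dimers that resist digestion, and I can't assume the nuclease will get there first.

With primers this visible, I'll column-purify the moment the 55 °C step ends, removing both polymerase and nucleotides. A quick heating wouldn't kill Dpo4. Then I'll restore 1X ThermoPol buffer, digest the primers, inactivate the exonuclease and purify once more.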